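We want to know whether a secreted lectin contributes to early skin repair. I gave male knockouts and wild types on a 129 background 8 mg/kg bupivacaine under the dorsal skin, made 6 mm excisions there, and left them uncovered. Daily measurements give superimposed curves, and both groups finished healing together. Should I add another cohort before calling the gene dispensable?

More mice on that protocol won't settle it. Bupivacaine can impair closure for days, bringing wild types level with knockouts although everything finishes on time.

Use the new cohort to cross genotype with bupivacaine versus saline, randomised together. Arrange other analgesia for all four groups with your vet. Compare each mouse's day 0–5 area under the normalised wound curve, subtracting the genotype gap with drug from the gap with saline. A shrinking gap alongside slowed wild types points to masking. Not every lab sees this, so check before drawing either conclusion.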